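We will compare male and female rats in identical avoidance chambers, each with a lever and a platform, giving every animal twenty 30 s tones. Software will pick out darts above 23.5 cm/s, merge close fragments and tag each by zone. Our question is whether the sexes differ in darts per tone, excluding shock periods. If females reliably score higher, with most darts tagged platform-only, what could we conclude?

Unequal observation time would be the first concern with counts, but all your rats get the same tones.

Events cut out by a threshold do lose their slow beginnings and endings. That misleads when the remainder is used to infer a route, since a run from lever to platform can be tagged platform-only. It may well happen to some of your darts.

Your question, though, is how often darts occur. Each is counted once whatever its tag, and restoring its approach and finish would neither add a dart nor remove one. You could conclude that females dart more often under these conditions, a claim that involves no destination. Compare the counts as detected, with the rat as the unit of replication.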